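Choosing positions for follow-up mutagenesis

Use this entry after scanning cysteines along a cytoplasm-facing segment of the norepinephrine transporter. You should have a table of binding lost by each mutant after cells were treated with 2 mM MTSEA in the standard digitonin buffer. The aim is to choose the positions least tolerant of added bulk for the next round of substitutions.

1. Postpone ranking, because modest losses may mean that MTSEA, although nominally permeant, never reached many transporters.
2. Repeat MTSEA concentration curves at digitonin doses from zero to past 25 μg/mL. Deepening inhibition reveals that access was limiting.
3. Normalize to matching detergent-only wells, so that detergent damage is not counted as modification.
4. Keep the lowest dose giving maximal inhibition with membrane binding preserved, since the assay needs both access and signal.
5. Rescan at that dose and rank the plateau losses, which now reflect the effect of modification.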